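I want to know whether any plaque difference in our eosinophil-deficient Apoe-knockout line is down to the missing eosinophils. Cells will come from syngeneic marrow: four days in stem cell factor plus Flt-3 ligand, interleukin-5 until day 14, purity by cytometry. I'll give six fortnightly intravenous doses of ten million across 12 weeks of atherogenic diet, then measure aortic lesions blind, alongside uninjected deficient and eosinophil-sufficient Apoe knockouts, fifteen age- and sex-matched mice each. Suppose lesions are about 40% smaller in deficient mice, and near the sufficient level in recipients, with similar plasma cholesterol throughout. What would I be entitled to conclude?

You could conclude that the smaller lesions are due, at least largely, to the missing eosinophils, and that eosinophils promote plaque growth in this model without a detectable change in plasma cholesterol.

The deficient line alone leaves room for other explanations, such as an effect of the mutation on another lineage or a difference in genetic background. Adding back eosinophils leaves those features in place, yet restores the lesions. With purity checked, blind measurement and fifteen matched mice per group, a 40% reduction and its reversal make good causal evidence at ordinary levels of lesion variability.

Could cultured cells fail to reach the aorta, or die too soon between fortnightly doses? That would matter if the recipients had kept their small lesions, because you could not then distinguish an ineffective transfer from an irrelevant cell type. But poor delivery pushes towards no rescue, and your recipients returned to near the sufficient level. Enough cells evidently lasted long enough, somewhere, to do the job. Your question does not depend on whether they act within the plaque or from elsewhere, and the result makes no claim about that.

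Report the three groups with effect sizes and confidence intervals, making recipients versus uninjected deficient mice the key comparison. You can then state that eosinophil deficiency reduces atherosclerosis in Apoe-knockout mice and that eosinophil transfer restores it.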